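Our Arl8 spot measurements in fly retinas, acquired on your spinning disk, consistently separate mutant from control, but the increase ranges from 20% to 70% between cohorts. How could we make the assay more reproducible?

My first suspect is variation in light exposure or age between cohorts, since both affect retinal lysosomes. Collect flies within 24 hours, match sex and eye colour, rotate vials under measured 12:12 lighting, and dissect at the same time of day. Dim days may weaken a light-dependent phenotype, while constant light can clump Arl8 in white-eyed controls too. Pilot brightness for your mutant, keeping rhabdomeres intact, then hold it fixed.

Stain both genotypes together with one antibody lot. On the spinning disk, fix laser power, exposure and imaging depth, and check a fluorescent reference slide each session. Segment blind with one background-relative threshold rule, averaging per fly.

To locate the variation, stain one cohort in two batches and image each twice. If those agree, look to husbandry. Check raw control values too, because a shifting baseline can swing the percentage. With few flies, 20% to 70% may simply be sampling noise, so report the effect with cohort as a block.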